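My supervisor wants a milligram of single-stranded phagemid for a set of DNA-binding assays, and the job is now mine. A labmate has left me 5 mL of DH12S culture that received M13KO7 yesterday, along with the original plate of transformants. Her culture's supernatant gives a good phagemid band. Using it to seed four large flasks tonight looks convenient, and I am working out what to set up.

I should restart from the plate and infect each 200 mL flask near OD600 0.6, using 3–5 phage per cell and no subsequent dilution. The cells infected initially determine my harvest, so expanding her culture could give plenty of bacteria and no detectable ssDNA. Infecting at 0.05–0.1 would also cut recovery several-fold, and a heavier helper dose would not restore it. Since findings elsewhere are mixed, I will first try both densities in small cultures at the same phage ratio, dilute half of each, and compare their particle DNA on a gel.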